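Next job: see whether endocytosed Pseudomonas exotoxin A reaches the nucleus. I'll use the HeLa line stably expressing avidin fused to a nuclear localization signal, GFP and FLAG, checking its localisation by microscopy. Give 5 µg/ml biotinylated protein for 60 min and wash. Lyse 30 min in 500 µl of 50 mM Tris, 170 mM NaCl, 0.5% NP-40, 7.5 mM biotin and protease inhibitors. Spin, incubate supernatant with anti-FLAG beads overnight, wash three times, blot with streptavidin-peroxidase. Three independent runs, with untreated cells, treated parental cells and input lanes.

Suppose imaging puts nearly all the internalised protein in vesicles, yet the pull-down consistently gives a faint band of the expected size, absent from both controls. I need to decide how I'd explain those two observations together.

The key detail is the 7.5 mM biotin in the lysis buffer. NP-40 will open the vesicles and mix their contents with the avidin, so could the band form after lysis? At about 66 kDa, 5 µg/ml protein is roughly 75 nM. Free biotin is therefore in about 100,000-fold excess even over the dosing concentration, and far more over what remains after washing. It arrives with the detergent and will fill vacant sites almost immediately. Avidin releases biotin extremely slowly, and any site vacated overnight will be refilled by free biotin. Binding in the lysate should be negligible.

The band therefore reflects capture in intact cells, with the controls excluding endogenous biotinylated proteins and sticking to beads. Imaging shows where the bulk sits and would easily miss a small, diffuse nuclear pool, whereas the trap retains and concentrates that pool for a sensitive blot.

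With the trap confirmed as nuclear, I'd explain the two observations this way: most internalised exotoxin A stays in vesicles, and a small fraction reaches the nucleus within 60 minutes.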